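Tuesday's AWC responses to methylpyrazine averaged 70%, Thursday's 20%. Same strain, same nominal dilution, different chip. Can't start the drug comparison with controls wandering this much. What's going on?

My first suspect is a difference in the worms, particularly time off food, though two days can't separate that from the chip. I'd consider these in order:

- Feeding state or age may have differed. Freshly fed worms can lack an AWC off response altogether, so a quicker setup on Thursday could have added nonresponders to the average. This may not hold for methylpyrazine or in every lab, so compare fed and fasted worms on one chip. Use day 1 adults from uncrowded plates, held off food for a fixed period, say 60 minutes to start.
- The second chip may deliver odor poorly. A bubble or partial blockage slows removal and flattens the peak. Check that dye clears the nose within a second, and flush or replace the chip if it doesn't.
- The actual odor concentration may have changed. Make dilutions daily in sealed glass, and use clean buffer lines to avoid carryover.

Look at the existing traces first. Flat traces in the most recently fed worms, or responses growing as a batch waits, suggest time off food, while uniformly slow rises suggest delivery. Also compare raw baselines and background subtraction, which can shift ΔF/F considerably, and check that you sampled the same AWC subtype, since the two differ in odor sensitivity.

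Then run one standardized batch on both chips with one odor preparation, about six to eight worms each. If the gap persists, it's the chip. If it closes and holds on a second day, start the drug comparison, interleaving vehicle and drug animals on the same chip with matched time off food, including the incubation.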